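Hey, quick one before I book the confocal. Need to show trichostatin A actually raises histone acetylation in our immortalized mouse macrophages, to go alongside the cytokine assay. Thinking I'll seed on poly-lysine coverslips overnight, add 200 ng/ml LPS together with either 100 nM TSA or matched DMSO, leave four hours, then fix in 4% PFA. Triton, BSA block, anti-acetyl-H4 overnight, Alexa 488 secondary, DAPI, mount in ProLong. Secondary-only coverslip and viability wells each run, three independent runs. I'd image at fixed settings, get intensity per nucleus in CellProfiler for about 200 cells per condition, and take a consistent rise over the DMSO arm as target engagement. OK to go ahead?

For this stain to work, TSA has to shift acetylation across enough chromatin to change the brightness of a whole nucleus. It enters cells readily and inhibits the main deacetylases acting on H4, and acetyl groups turn over quickly, so 100 nM for four hours is a reasonable exposure. LPS also changes acetylation, but largely at particular promoters and enhancers, and it is present in both arms. Including it also keeps the result relevant to your cytokine assay.

Macrophages do bring some staining complications. Their Fc receptors can bind antibodies despite a BSA block, and they can autofluoresce in the green channel. Both signals are mainly at the surface or in the cytoplasm, though, while you are measuring an abundant antigen inside a DAPI mask on a confocal. The secondary-only coverslip will reveal autofluorescence and secondary binding. It won't reveal Fc binding of the primary, but that is unlikely to mimic a TSA-dependent nuclear rise.

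TSA could also change nuclear size or cell cycle distribution, which would affect intensity per nucleus. Four hours is short relative to a division cycle, so I would expect those effects to be small beside the acetylation change. Looser chromatin might improve antibody access, but that would itself most likely follow from deacetylase inhibition. Toxicity from TSA with LPS could produce bright, condensed nuclei, although the short exposure and your viability wells make that an unlikely hidden explanation.

Finally, PFA and Triton should preserve and expose histone tails in these cells as they do in other adherent lines. Your claim also fits the measurement, since you are asking whether the drug engaged its target, without inferring acetylation at any particular cytokine gene.

I am fairly confident that none of these risks would mislead you. Book the confocal and go ahead as planned, taking a consistent rise over DMSO as target engagement.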